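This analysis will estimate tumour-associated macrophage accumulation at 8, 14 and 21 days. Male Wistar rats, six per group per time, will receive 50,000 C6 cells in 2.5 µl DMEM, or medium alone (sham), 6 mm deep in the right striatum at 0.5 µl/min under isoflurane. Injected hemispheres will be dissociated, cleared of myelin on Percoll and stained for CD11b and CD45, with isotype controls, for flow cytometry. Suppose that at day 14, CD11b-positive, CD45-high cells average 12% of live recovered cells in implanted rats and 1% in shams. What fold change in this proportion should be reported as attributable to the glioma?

The CD11b/CD45 method was established in normal and inflamed rodent nervous tissue, including rat. It relies on resident microglia remaining dimmer for CD45 than incoming leukocytes, and on macrophages making up most of the bright myeloid population. A glioma-bearing hemisphere meets these conditions reasonably, though imperfectly. Activated microglia can increase CD45, and granulocytes also fall within the gate, whereas C6 cells lack these markers. This limits claims about cell origin, but the measured proportion of CD11b-positive, CD45-high cells remains valid.

Needle injury could also recruit myeloid cells. However, shams receive the same surgery, volume and medium, and the acute response should have largely subsided by day 14. Injury, residual blood and normal resident macrophages together account for only 1%. Surgery would have to contribute twice that total in implanted rats even to halve the ratio, and the matched procedure gives no reason to expect this.

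Finally, tumour cells enlarge the denominator. If they formed half the recovered cells, the change in absolute macrophage number could be roughly twice the change in proportion. That matters for counts, but the question concerns the proportion.

The result to report is therefore a 12-fold increase over sham at day 14, or 11 percentage points, in CD11b-positive, CD45-high cells among live recovered cells. It is attributable to the implanted C6 glioma and needs no further correction for surgery.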